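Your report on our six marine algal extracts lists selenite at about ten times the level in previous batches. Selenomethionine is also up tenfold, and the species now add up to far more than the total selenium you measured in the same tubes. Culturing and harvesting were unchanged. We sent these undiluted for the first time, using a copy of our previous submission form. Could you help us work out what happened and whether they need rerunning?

The likeliest explanation is that the copied form still listed a tenfold dilution, so the speciation results were multiplied by ten unnecessarily. That would raise both species equally, and would explain their exceeding the total if the totals were calculated without that factor. If so, you need a corrected report and probably no rerun.

Please check the dilution entry on the form you sent, and let us know how earlier batches were diluted. At our end, we will check the following:

- We will compare the factors applied to the speciation and total results, including whether any dilution of our own was counted twice.
- If those are right, we will check the calibration and quality controls, since a tenfold error in the mixed standard would look much the same.
- We will confirm that the peaks were within the calibration range, with normal shapes and retention times, because undiluted marine extracts carry more salt.

After correction, the species should sum to no more than the total, within measurement uncertainty. A rerun is only needed if the peaks were over range or distorted, or the records don't explain the discrepancy. We would then start with one extract, both neat and diluted tenfold, against fresh standards.

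In the meantime, please hold off using the reported figures and keep any remaining extract frozen, ideally at minus 80 °C.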